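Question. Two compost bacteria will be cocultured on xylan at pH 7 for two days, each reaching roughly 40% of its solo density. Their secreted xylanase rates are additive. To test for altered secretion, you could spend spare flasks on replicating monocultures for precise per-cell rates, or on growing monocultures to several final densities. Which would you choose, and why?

Model answer. The reference and test populations differ in size. Whenever yield tops out as a population grows, yield per member depends on the size at which it was measured, and replication cannot remove that bias.

Bacterial amylase can saturate with density, so xylanase is worth suspecting too. If both species stayed on plateaus, multiplying per-cell rates by coculture counts would predict only 40% of the true activity. A simple decline would masquerade as 2.5-fold induction.

I would therefore choose the density series, which tests for this. For both species, it should cover solo and coculture counts with starting xylan and harvest time held constant. I would compare proportional and saturating fits, then add the better-fitting curves at the coculture densities. Observed activity should be judged against that total, with the unadjusted monoculture sum retained as a benchmark.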